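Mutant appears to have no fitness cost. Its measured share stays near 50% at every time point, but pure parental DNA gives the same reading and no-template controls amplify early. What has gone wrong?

Your assay is most likely contaminated with PCR product or plasmid, which swamps the samples and fixes the ratio near 50%. The mutant's fitness is still unknown. Check the no-template products on a gel or melt curve.

- If they match the real amplicon, replace the water, primers, any probes and master mix. Clean with 10% bleach and set up with filter tips away from PCR products and plasmids.
- If they are shorter or melt lower in a dye assay, suspect primer dimers. Reduce primers to about 200 nM and raise the annealing temperature, or redesign them.

Rerun your samples once blanks are clean and pure parent, pure mutant and 1:9, 1:1 and 9:1 mixtures read correctly. If only the blanks recover, re-extract the DNA and check primer specificity.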